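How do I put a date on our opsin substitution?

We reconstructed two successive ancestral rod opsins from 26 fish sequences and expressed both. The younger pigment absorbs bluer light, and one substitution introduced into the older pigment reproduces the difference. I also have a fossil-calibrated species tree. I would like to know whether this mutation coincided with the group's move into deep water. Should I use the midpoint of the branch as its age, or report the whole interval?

Best answer: Use the interval, but first establish that you have the right branch. Your mutant shows what the substitution can do. If your few sampled lineages gained it separately, reconstruction can merge those gains into one early event, and your date will be too old. The mutant would shift blue either way.

Collect every usable opsin, including those in eye transcriptomes. Sample within each lineage, especially its early offshoots, and add close outgroups. Rebuild the tree and both ancestors, then relist their differences. Check your site's posterior probabilities at both nodes and count its origins. If early offshoots lack the residue while separate nested clades have it, you may have several younger events to date. No safe sample size is known, so subsample to see whether placement settles as sequences accumulate.

Next, test the revised candidates in the revised older pigment. Recovering the same ancestral blue shift does not confirm your mutation, since another could have produced it. Compare dates with habitat history only for a substitution whose placement and effect both survive.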